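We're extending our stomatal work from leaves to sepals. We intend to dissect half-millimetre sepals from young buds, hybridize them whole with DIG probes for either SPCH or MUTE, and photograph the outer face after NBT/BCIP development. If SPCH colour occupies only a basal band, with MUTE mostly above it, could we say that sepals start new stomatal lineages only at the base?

The word "only" makes your claim depend on the unstained tissue. A technique that readily displays a concentration of sources may pass over the same sources when they occur singly, so a widespread activity can look confined to its busiest site.

In leaf primordia, colorimetric hybridization can miss scattered SPCH cells beyond the strong basal zone, probably because of its lower sensitivity. The domain then looks too short and its overlap with MUTE too slight. The evidence is narrow even in leaves, so for sepals this is a suspicion. Still, your photographs couldn't distinguish a truly basal domain from one with an unseen distal scattering.

Check by developing the same probes, still separately, with peroxidase and Alexa Fluor 488 tyramide. Quench endogenous peroxidase first, and titrate on sepals until sense controls are blank. Start with two days in 1% Calcofluor White in ClearSee, then collect confocal stacks along the entire organ. Missed cells should appear as clusters of dots within epidermal outlines above the band. Describe SPCH as detectably confined to the base only if that region lights up and the rest stays negative across a dozen or more sepals.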